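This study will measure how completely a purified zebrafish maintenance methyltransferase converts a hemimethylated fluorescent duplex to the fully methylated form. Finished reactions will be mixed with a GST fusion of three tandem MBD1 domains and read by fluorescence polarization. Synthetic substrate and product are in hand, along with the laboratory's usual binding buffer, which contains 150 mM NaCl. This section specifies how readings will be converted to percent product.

Read all samples and standards at a final 400 mM NaCl with 1.5 µM fusion protein. In the usual buffer, this construct binds substrate and product almost equally, probably through electrostatic attraction, so conversion would be invisible. Salt restores the preference but weakens binding, hence the micromolar protein. Competitor DNA is an untested substitute. Because laboratories report mixed outcomes, first titrate both duplexes to several micromolar protein across 150 to at least 400 mM NaCl, and adjust the conditions if needed. Calculate percent product from 0–100% standards only after confirming that they respond linearly.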